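Counting B cells that recognise a streptococcal capsule is the purpose of fluorescent capsule probes. These also bind other B cells, probably through receptors for sialic acid. Using the probe in two colours does not help, since the unwanted cells bind both.

Similarly, a fly driver intended for brain neurons can alter sleep through additional cells, probably in the nerve cord. Parental controls cannot locate those cells. In each example, a respectable control leaves the selector's reach untested.

**Worked case**

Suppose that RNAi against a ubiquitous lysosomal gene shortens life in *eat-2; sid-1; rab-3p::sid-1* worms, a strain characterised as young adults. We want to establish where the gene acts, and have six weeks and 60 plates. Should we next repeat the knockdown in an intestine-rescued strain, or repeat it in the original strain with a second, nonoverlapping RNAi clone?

The location rests on one selector, used well past the age of its characterisation. Repeating a measurement through that selector reproduces whatever extra populations it includes. The promoter is the counterpart of the probe and driver, while the second clone resembles the second colour. It would support the gene's identity, but could reinforce a false assignment to neurons.

Choose the intestinal strain. The *rab-3* promoter can become active in gut from about adult day 5, so the original effect may be neuronal, intestinal or both. Use *nhx-2p::rde-1* rescue in an *eat-2; rde-1* background, verify knockdown, and measure gut reporter silencing in the original strain on days 5 and 10. Similar shortening would mean that leakage could explain the result, without excluding neurons. No shortening despite verified knockdown would strengthen the neuronal case.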